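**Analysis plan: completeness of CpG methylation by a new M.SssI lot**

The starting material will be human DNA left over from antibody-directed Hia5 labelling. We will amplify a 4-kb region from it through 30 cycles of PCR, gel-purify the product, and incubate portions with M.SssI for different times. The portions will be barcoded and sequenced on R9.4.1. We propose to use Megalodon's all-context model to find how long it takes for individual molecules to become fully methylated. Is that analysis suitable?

**Choice of caller.** The analysis is suitable. This model's single-read CpG calls fall to near chance when amplified DNA is labelled with Hia5 in vitro, because the added 6mA shifts the pore current. Here, however, labelling comes before amplification. PCR copies methylated adenines as ordinary adenines, and M.SssI methylates only cytosines in CpGs. The sequenced products will therefore lack 6mA, and Megalodon is a good choice for such DNA.

**Processing.** We will separate reads by barcode, keep those spanning the amplicon, and call CpGs with our usual confidence threshold. For each read, the methylated fraction will be the number of methylated calls divided by all confident CpG calls.

**Outcome.** We will plot the distribution of that fraction against incubation time. A zero-time portion will give the false-positive background, and a portion treated exhaustively with a proven enzyme lot will show how complete methylation reads out.

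**Decision.** We will run Megalodon as proposed and adopt the shortest incubation whose distribution matches the fully methylated portion.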